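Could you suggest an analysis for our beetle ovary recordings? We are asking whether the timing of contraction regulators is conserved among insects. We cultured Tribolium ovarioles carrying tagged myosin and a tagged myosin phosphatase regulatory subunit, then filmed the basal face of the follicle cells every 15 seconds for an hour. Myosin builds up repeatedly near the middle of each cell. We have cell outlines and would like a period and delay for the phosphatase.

Build the analysis around two measurements per cell, one from a small square where myosin accumulates and one from the entire basal outline. In Drosophila, phosphatase moves toward the myosin patch with little change in its basal total. An outline average balances that gain against the loss elsewhere, even with the junctions trimmed off. Beetles may differ, but outlines alone could make a conserved oscillation look absent.

1. Register every cell on its centroid and make a time average of its myosin signal.
2. Center the square on the brightest medial patch, within the half-maximum contour and away from junctions. Keep the phosphatase channel hidden while you do this.
3. Lock the square to the cell's coordinates. Chasing bright pixels from frame to frame can introduce false correlations.
4. Try several sizes in a few cells, since there is no established optimum. Adopt the smallest that gives a stable delay, and apply that sizing rule everywhere.
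5. Record both channels in the square and the outline. Correct all four traces for bleaching and divide each by its mean.
6. Read the period from the first nonzero-lag peak of the local autocorrelation. Read the delay from the maximum of C(τ) = corr[myosin(t), phosphatase(t + τ)], where positive τ means phosphatase follows. For comparisons between species, use phase = 360° × delay / period.
7. Repeat the calculation for the outlines. A rhythm in the square with a flat total suggests redistribution, whereas a rhythm in both suggests net recruitment.

If the protein is redistributing, the area outside the square should darken at each peak, and enlarging the square should reduce the amplitude. Film an inert fluorophore to check for contraction and focus artifacts. Finally, if an antibody recognizes the beetle subunit, stain cells at different pulse stages to confirm that the native protein behaves like the tagged one.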